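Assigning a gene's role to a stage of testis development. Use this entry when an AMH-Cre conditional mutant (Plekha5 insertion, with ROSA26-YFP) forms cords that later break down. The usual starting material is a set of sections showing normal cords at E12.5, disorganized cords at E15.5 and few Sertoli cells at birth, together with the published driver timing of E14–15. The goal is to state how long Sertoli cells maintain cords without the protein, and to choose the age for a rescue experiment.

Subtracting the published date from the age at breakdown would suggest collapse within about a day, and could schedule the rescue after the damage has begun. That date is only an upper bound on onset. This driver can label essentially all Sertoli cells by E12.5, with protein lost about a day later. Normal cords at E12.5 may simply reflect leftover protein.

1. Collect E11.5, E12.5, E13.5 and E14.5, because documenting onset requires sampling before E12.5. Sex E11.5 embryos by PCR, as they lack cords. With few litters, stain E12.5 first, moving earlier if labeling is complete and later while protein persists.
2. Include Cre-positive reporter embryos with wild-type target alleles, which show labeling without knockout effects.
3. Identify Sertoli cells by GATA4 or WT1 and cord position, because AMH and SOX9 may fade in mutants. Exclude the PAX8-positive rete testis, where the driver is inactive.
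4. Calculate, per embryo, the YFP-positive fraction of Sertoli cells and the protein-negative fraction of YFP-positive cells, since these change at different times. Use neighboring cells that express the target as a staining control.
5. Confirm excision by PCR on sorted fetal YFP-positive cells. Newborn tissue can mislead if recombined cells have died.
6. Report each transition as an interval. If the earliest stage is fully labeled, write "by that stage," because onset remains unknown.
7. Measure the delay from protein loss. For example, loss between E12.5 and E13.5 and breakdown between E14.5 and E15.5 would imply one to three days. Time the rescue to act before the protein-loss interval begins.
8. Check these timings for each new cross. The evidence for early onset is narrow, results elsewhere are mixed, and E11.5 is not an established negative. Background, reporter, floxed allele and protein stability may all shift the dates, and independently made Amh-Cre lines need their own series.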